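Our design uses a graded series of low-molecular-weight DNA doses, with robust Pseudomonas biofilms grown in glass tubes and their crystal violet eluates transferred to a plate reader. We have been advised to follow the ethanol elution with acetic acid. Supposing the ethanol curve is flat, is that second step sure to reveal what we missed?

It reveals dye that ethanol misses, though it does not guarantee a cell count, since DNA also binds crystal violet.

Any reader measures dissolved dye, so:

dye measured = dye bound − dye left behind.

In these biofilms, DNA raises the last term while the measured term barely moves. Equal readings therefore conceal unequal bound dye, and finding the difference requires dissolving the residue.

Elute every drained tube, including controls, with 10% v/v acetic acid for 1 hour and read at 570 nm. Because absorbance depends on solvent, plot separate ethanol and acid curves, and judge the DNA effect from both.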